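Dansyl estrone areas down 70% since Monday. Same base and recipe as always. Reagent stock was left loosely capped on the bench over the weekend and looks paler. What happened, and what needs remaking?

Your dansyl chloride has most likely hydrolysed. The loose cap let in moisture, which converts the yellow chloride to the much paler, unreactive sulfonic acid, and bench light won't have helped. Evaporation alone would have deepened the colour.

- Remake the stock from solid in dry acetone or acetonitrile, whichever you normally use. Adding more of the old solution won't give dependable results.
- Redo all samples, calibrators and QCs derivatized with it since the weekend, starting from retained extract or sample. A labelled internal standard may have preserved the ratios, but low samples will have lost sensitivity.
- Keep the base and the estrone standards, provided they were stored properly.

Before committing samples, derivatize a mid-level standard with the old and fresh stocks side by side, and inject a good vial from last week if you have one. Normal areas with the fresh stock confirm the cause. If both new preparations are low but last week's vial is fine, check that the buffer is still at its usual pH, then try another bottle of solid. If last week's vial is low too, check the instrument with an independent standard.

From now on, make the stock on the day or freeze small, tightly capped amber aliquots. Let both aliquots and solid reach room temperature before opening, so that moisture doesn't condense inside.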